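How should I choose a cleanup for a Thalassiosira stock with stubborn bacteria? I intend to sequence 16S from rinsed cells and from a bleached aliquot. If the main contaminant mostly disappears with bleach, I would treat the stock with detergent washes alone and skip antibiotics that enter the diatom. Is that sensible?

That result would not rule out bacteria inside your diatoms, beyond the reach of washing. In Cladocopium, a chlamydial symbiont with an intracellular population drops to a few percent of reads or less after bleaching, possibly because most of its members sit outside. Your contaminant could show the same drop, so call it closely associated, location unresolved. Run taxon-specific FISH with an antisense control on rinsed, unbleached diatoms, and inspect orthogonal confocal views of a few dozen positive cells. Start with washes if the signal is all on the wall, and include a cell-penetrating antibiotic if it is clearly inside too.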